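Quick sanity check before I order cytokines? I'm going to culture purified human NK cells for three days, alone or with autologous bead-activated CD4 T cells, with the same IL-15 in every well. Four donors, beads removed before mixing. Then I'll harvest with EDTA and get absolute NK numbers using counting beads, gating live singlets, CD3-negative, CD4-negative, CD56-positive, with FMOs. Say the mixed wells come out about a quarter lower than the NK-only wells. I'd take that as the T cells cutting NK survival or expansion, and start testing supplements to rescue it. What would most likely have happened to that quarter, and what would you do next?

The count tells me how many cells land in the NK gate, so I need to ask whether the missing quarter died, never arose or moved outside it. Activated T cells could compete for IL-15 or nutrients, especially in crowded wells. However, they also supply IL-2, which tends to support NK cells, so suppression isn't my automatic expectation.

Counting beads remove the problem of dilution by proliferating T cells. The activation beads are gone before mixing, and EDTA should reduce both adherence and integrin-dependent conjugates, making losses at harvest or the singlet gate smaller concerns.

The CD4-negative requirement bothers me more. NK cells can take membrane proteins from cells they contact, and activated human NK cells can also express some CD4 themselves. After three days among activated CD4 T cells, live single NK cells could become CD4-dim and be discarded. That would happen preferentially in mixed wells, and EDTA wouldn't reverse it. FMOs wouldn't protect me either, since they define background without the antibody, and a tight boundary would exclude precisely these weakly positive cells. Some CD3 could transfer too.

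The same files can test this. I'd take all live CD56-positive singlets and plot CD3 against CD4, comparing mixed and NK-only wells for each donor. Shifted NK cells should be CD3-negative or dim, distinct from the CD3-bright T cells that express CD56.

My leading expectation, held with moderate confidence, is that much of that quarter is alive and has been gated out for displaying CD4. I'd hold the supplement order and recount without the CD4 exclusion, allowing for dim CD3. If identity remains ambiguous, I'd repeat with NK cells dye-labeled before mixing. Only a deficit that persists after that recount would send me looking for a rescue.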